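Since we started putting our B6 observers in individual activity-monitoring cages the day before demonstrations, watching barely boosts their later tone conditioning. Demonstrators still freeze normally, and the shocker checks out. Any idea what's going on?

My best bet is that the activity cages are the problem, because they isolate your observers just before they need to learn from another mouse. In young B6 mice, isolation starting only a day before observation can weaken their own later conditioning. The mechanism is unknown, and the effect is less certain in adults. Keep them with their usual cagemates before and between sessions, separating them only briefly for procedures, and either record activity after the final test or use a separate cohort.

The next possibility is stress from the unfamiliar cage, particularly if it lacks bedding or sits in another room. Familiar nesting material and earlier habituation should help with that, but still leave them isolated. The move could also make them more active, masking freezing, or raise freezing in your controls and shrink the apparent boost. Your existing data can help here, so compare baseline movement and absolute freezing in both groups before and after the change.

The cleanest test is to split littermates among group housing, single housing in ordinary cages and the activity cages, each with controls whose demonstrators receive only tones. If both singly housed groups show a smaller boost, it is isolation, whereas a loss only in the activity cages implicates the cages. Lower freezing in the isolated controls too would suggest a general effect on conditioning. If all three fail, check observer age, the view through the divider and the tone level.

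If you need activity data from those same days, RFID tracking lets you collect it without separating cagemates.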